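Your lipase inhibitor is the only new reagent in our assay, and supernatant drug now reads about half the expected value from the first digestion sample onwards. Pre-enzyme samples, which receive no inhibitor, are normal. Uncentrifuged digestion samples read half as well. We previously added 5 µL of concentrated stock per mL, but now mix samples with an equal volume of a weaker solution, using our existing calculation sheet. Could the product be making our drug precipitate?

Precipitation is unlikely. The most likely cause is that your calculation sheet doesn't include the new twofold dilution. Adding 5 µL per mL diluted samples by only 0.5%, whereas an equal volume halves the concentration. That explains why the pre-enzyme samples are normal and why the uncentrifuged ones are also low, since those would still contain any precipitated drug, provided they were mixed and fully extracted.

Check the sheet, and if the factor is missing, multiply the inhibitor-treated results by 2 (or 1.99 if it already applies the old 1.005 correction). Leave the pre-enzyme results alone. If the uncentrifuged totals return to the expected value, the shortfall is explained.

To confirm at the bench, split one well-mixed, pre-enzyme sample three ways and assay each uncentrifuged:

- Leave one portion undiluted as your reference.
- Mix one with an equal volume of the inhibitor's vehicle alone, which should read 50% before correction.
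- Mix one with an equal volume of the inhibitor solution, which should also read 50%.

If the inhibitor portion reads lower than the vehicle portion, check extraction recovery and assay interference by spiking a known amount of drug into blank medium containing inhibitor.

Your corrected totals should be usable, but check the supernatant values once before relying on them. A 1:1 dilution also halves the bile salt concentration and may add appreciable solvent, either of which can shift drug between phases. Quench one digest sample by both the old and new methods, spin them together, and compare the corrected results. Agreement within your usual assay precision means you can keep the new procedure.

If they differ, go back to a small volume of concentrated stock, which is generally the better choice for phase separation work. Whichever you use, make sure the final inhibitor concentration is sufficient to stop digestion, and add sample and quench volumes as inputs on the sheet so the factor updates itself.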